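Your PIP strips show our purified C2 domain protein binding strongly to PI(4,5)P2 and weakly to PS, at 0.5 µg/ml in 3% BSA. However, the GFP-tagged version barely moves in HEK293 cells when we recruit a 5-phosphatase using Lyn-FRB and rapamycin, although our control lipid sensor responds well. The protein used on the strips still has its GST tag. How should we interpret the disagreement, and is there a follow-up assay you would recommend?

I would trust the cells more. PI(4,5)P2 is probably not the main membrane anchor under your conditions. There are four explanations, likeliest first:

1. The strip exaggerates the preference. GST dimerizes and strengthens weak binding, while dried spots favor highly charged lipids. Cleave the tag before retesting.
2. Another anchor is sufficient. PS remains after recruitment, and the 5-phosphatase converts PI(4,5)P2 to PI4P. Recruiting pseudojanin removes both phosphoinositides, so release with that would implicate PI4P.
3. Binding needs calcium, as for many C2 domains. If your protein looks cytosolic at rest even when expressed alone, this becomes the first suspect, because there is little to release. Try 1 µM ionomycin with and without prior depletion, watching early because it also triggers PI(4,5)P2 hydrolysis.
4. Lyn-FRB itself might have displaced some protein before rapamycin, which a responsive sensor doesn't exclude. Compare unnormalized membrane over cytosol with and without Lyn-FRB. If it lowers the ratio, retest without it by expressing active versus inactive 5-phosphatase IV for about 14 hours, though prolonged depletion can act indirectly.

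The best follow-up is liposome cosedimentation with untagged protein. Compare PC alone, PC with 20% PS, and each with 3% PI(4,5)P2, plus a PS mixture with 3% PI4P. Start with 1 µM protein and 0.5 mM lipid in 150 mM salt, with either 1 mM EGTA or 100 µM free calcium. Incubate for 20 minutes, spin at 100,000 g for 30 minutes, and run pellet and supernatant on a gel. Prespin the protein and include a lipid-free tube, since aggregates mimic binding.

If nothing binds but the protein is membrane-localized in cells, look for a protein partner.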